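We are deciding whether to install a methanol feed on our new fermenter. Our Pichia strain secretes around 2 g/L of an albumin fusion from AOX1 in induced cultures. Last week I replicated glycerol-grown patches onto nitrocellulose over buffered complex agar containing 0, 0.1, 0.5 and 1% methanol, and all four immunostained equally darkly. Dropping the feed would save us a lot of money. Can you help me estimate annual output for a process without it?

Those membranes cannot support an output estimate, so keep the feed in the budget for now. A strong secretor can stain fully without added methanol while possibly making only a small fraction of its induced yield. Partial derepression after glycerol, hours of protein capture and a saturating stain are the likely causes. That explanation is unproven, and vapor from neighboring plates could also contribute.

Base the decision on liquid cultures.

1. Grow the strain in your intended process medium with and without methanol, matching cell density and harvest time. Include an empty-vector culture as the negative control.
2. Western blot serial dilutions of the supernatants beside a purified standard.
3. Using only unsaturated bands, multiply each measured concentration by its dilution factor to obtain the titer.
4. If the methanol-free titer looks economical, confirm it in a fermenter. Then multiply titer by harvest volume, recovery fraction and batches per year.

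To check the plate result itself, repeat it with empty-vector patches and a separately incubated methanol-free plate. Even if it holds, it will not predict liquid yield.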